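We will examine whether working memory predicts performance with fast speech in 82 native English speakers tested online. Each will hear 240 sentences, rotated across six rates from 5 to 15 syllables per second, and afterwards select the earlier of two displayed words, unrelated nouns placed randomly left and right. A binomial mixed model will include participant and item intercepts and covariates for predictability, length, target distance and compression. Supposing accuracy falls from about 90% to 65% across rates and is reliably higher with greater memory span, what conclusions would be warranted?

A two-choice order judgement gives 50% accuracy unless the listener has information about which word came first. Knowledge of English could supply that without listening if the pairs had a customary order, as "salt" and "pepper" do. Ours are unrelated nouns, which offer little such clue, and random placement removes any benefit from favouring one side. Any slight bias in a particular pair is accommodated by its item intercept and, because sentences rotate, is shared across rates. Guessing from the display therefore cannot plausibly produce a 25-point decline or the span effect.

We will conclude that listeners recover and retain word order less well as speech accelerates, while remaining above chance at 15 syllables per second. We will also conclude that people with greater memory span perform better on this task, after adjustment for predictability, length, target distance and compression. We will report that association as an odds ratio per standard deviation of span, with its confidence interval and predicted accuracy at each rate. It describes an advantage across the rates tested, and we will say that it grows with speed only if a span-by-rate interaction supports this.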